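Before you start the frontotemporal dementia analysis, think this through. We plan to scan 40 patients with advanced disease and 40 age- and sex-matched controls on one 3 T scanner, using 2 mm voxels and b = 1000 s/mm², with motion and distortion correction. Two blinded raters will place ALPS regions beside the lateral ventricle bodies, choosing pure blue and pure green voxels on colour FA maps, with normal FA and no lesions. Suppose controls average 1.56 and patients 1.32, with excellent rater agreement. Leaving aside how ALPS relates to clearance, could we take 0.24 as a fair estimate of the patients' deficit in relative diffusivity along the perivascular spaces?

Let's write down what we measure. ALPS divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. To attribute a difference to perivascular spaces, we need the surrounding tissue's contribution to that ratio to be the same in both groups.

We can largely set aside scanner, age, motion and rater effects, given the design. Enlarged ventricles could bring CSF contamination or tilt the tracts, but choosing pure blue and green voxels with normal FA limits both.

What does that selection leave free, though? Colour tells us the direction of the first eigenvector, whereas ALPS in well-aligned voxels is essentially the ratio of the second eigenvalue to the third. A minority of left-right fibres, such as callosal fibres crossing the corona radiata, raises that ratio without changing the colour. So does fanning within the tract. Advanced frontotemporal dementia damages white matter, and losing those fibres would lower ALPS with the perivascular spaces untouched.

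Would normal FA protect us? Let's try illustrative eigenvalues of 1.20, 0.70 and 0.45, in units of 10⁻³ mm²/s. We get an index of 1.56 and FA of about 0.45. If we lower only the second to 0.594, we get 1.32 and FA of about 0.49. We have reproduced the whole deficit in a voxel that both raters would accept.

Now we ask whether perivascular water could supply that change of roughly 0.1. If we guess that it makes up 1% of the voxel and let it diffuse freely at 3.0, it contributes around 0.03, and less in a tensor fit at b = 1000. The fraction is uncertain, but we would need several times that amount to disappear.

So we should not take 0.24 as the perivascular deficit, because there is a serious risk that much of it reflects altered fibre architecture. We should report it as an ALPS index difference and, since we have yet to scan, add a higher-b shell to estimate how much crossing and dispersing fibres explain.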